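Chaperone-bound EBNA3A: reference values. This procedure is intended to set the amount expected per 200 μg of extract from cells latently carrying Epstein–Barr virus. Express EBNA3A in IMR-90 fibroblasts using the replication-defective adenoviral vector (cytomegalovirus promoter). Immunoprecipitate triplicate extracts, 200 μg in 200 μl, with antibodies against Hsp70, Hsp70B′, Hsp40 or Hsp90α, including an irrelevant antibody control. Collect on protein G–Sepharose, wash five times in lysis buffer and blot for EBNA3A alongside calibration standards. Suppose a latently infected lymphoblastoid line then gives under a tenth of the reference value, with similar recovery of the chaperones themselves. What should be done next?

A tenfold shortfall is abnormal only if the reference represents latent infection. Here it comes from fibroblasts expressing EBNA3A from a strong cytomegalovirus promoter, potentially on many vector copies per cell. Lymphoblastoid cells make modest amounts under viral latency control, alongside the protein's usual partners. Equal masses of extract can therefore contain very different amounts of EBNA3A, and a difference of tenfold or more is plausible.

Overexpression can also raise the fraction bound. Rapidly made EBNA3A that outnumbers its partners is more likely to expose surfaces that chaperones recognise, and it can induce more Hsp70 and Hsp40. Calibration standards and an irrelevant antibody establish that the signal is measured accurately and depends on the chaperone antibody, but cannot show that its size is physiological.

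The alternative is that complexes were lost from the lymphoblastoid sample. Similar chaperone recovery argues against failed precipitation, although clients can still dissociate during five washes. Both extracts undergo the same washes, however, so handling would need to affect one about ten times more than the other. That is less likely than the difference in expression built into the procedure.

The next step is to reassess the reference, which is probably inflated, without classing the lymphoblastoid line as deficient or optimising its assay to reach that value. Total EBNA3A should be quantified in both input extracts against the standards, and each background-subtracted precipitate expressed as a fraction of input, allowing for chaperone recovery. Similar fractions would mean that abundance explains the gap, while a higher fraction in fibroblasts would point to overexpression or cell type also driving association. The working reference should then be established from several latently infected lines expressing endogenous EBNA3A, with an EBV-negative B-cell line defining background. The adenoviral extract can remain as a positive control.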